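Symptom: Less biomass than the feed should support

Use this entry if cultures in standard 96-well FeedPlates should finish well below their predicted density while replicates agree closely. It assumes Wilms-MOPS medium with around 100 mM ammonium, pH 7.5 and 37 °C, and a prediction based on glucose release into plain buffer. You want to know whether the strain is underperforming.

Examine the feed estimate before blaming the strain. With this plate and cell-free medium under these conditions, ammonium beyond about 20 mM lowers measurable glucose delivery roughly twofold. Swapping among its sulfate, chloride and nitrate salts will not help, because they act alike.

1. Dispense 1 mL of uninoculated culture medium per well, with 0.2 g/L sodium azide (toxic).
2. Shake at 37 °C and assay three previously unsampled wells at each time across the run, allowing for evaporation.
3. Fit a straight line to glucose mass against time, staying below 13 mg. Keep the intercept, which represents the initial burst.
4. Recalculate expected biomass from that line.

“High release ++” silicone is almost indifferent to ammonium, pH and osmolality in this medium, but needs its own line. The standard plate's corrections and 0.9 mg intercept do not transfer.

How closely uptake follows cell-free delivery is unsettled, so also measure residual glucose and oxygen transfer. If glucose accumulates, investigate another growth limitation. If it stays near zero and oxygen transfer settles on a low plateau, treat the culture as glucose-limited and use the revised prediction.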